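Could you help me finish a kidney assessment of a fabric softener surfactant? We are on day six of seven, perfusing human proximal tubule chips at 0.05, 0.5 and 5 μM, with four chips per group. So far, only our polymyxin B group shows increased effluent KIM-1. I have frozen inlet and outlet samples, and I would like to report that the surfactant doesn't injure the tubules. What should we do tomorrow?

Make on-chip viability tomorrow's priority. Dying tubules need not shed extra KIM-1, even at ten times a cell-killing dose, and polymyxin B cannot validate another chemical's negative result.

Stain all groups with calcein AM, ethidium homodimer-1 and Hoechst. Count at least three random regions per tubule, and compare each dose's percentage of dead cells with vehicle, using chips as replicates. Because surfactants can bind plastic, submit your frozen samples and cell lysates for LC–MS/MS of parent and metabolites. Claim no detectable injury only if death hasn't increased and delivery is verified.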